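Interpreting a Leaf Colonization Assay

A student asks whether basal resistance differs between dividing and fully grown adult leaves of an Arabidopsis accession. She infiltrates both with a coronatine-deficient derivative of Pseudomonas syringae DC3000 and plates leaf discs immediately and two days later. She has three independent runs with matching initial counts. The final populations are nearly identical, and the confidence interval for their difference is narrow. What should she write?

Similar counts deserve suspicion when they come from wild-type DC3000 alone. That strain can erase an age difference, probably by dampening salicylic acid defenses with coronatine, although reports are mixed and anyone using it should check with a deficient mutant in parallel.

This student's strain makes no coronatine, so the ordinary reading stands. She should subtract the mature leaves' mean log₁₀ CFU/cm² from the young leaves' mean, give the confidence interval with run treated as a block, and write that she detected no difference in basal resistance under these conditions.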